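An isolated snail neuron depolarizes by a few millivolts when given a nitric oxide donor. Inside its ganglion, it hardly responds. The tissue releases nitric oxide itself, probably enough to saturate the effect, and blocking that production restores the response.

A structure predictor can also fill a vacancy unasked. Given a receptor without its signalling partner, AlphaFold 3 may lodge the receptor's own tail in the partner's site, probably favouring the open shape. The mechanisms differ, but each baseline already contains something equivalent to the treatment.

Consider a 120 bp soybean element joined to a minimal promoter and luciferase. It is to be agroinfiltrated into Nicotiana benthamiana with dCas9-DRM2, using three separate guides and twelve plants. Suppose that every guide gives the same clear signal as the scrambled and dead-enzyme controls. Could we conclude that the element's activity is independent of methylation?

The inference rests on an addition alone, made where an internal source exists. Such a test measures the effect of having more, which may be nil even when having some is essential. The leaf corresponds to the ganglion and DRM2 to the donor, while the element's cytosines, like the receptor's cavity, may be occupied already. Independence therefore does not follow.

An agroinfiltrated reporter can ignore a methyltransferase yet respond to a demethylase, probably because the host has methylated it. How often this happens is unknown. Repeat the experiment with dCas9-TET1, dead TET1 and unfused dCas9, keeping the guides separate and placing one centrally. A fall in light specific to active TET1 indicates support by methylation, and a rise indicates repression. No change is informative only if bisulfite sequencing confirms editing. Where the baseline is saturated, test added methylation in Saccharomyces cerevisiae, a host without any.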